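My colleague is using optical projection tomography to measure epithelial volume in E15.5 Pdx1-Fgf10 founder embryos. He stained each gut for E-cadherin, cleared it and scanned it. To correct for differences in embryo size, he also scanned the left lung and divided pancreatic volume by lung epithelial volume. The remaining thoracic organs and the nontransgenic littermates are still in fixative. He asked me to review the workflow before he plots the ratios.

The denominator needs replacing, because lung is an expected expression site for this construct. Pdx1 is weakly and briefly expressed in early lung, and FGF10 appears to preserve the expressing cells, which go on secreting it. Expect malformation in something like half of founders, although that estimate rests on few animals. An overgrown lung would make pancreatic growth look smaller than it is.

Report absolute pancreatic volumes against stage-matched nontransgenic littermates, and make lung a second outcome. Retrieve and scan all four right lobes from every embryo, recording each separately from the left lung. This matters because a single lobe can be the only abnormal one. Look for enlargement and widely spaced terminal branches.

Tomography shows shape alone, so reserve suitable tissue from the next collection for transgene-specific RT-PCR and in situ hybridization. Cut several levels per lobe to catch small expressing clusters, and co-stain for FGF10 and persistent PDX1. Recurrence across independent founders implicates the construct. Even normal-looking transgenic lobes are unsuitable size references, since they may have been exposed earlier.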